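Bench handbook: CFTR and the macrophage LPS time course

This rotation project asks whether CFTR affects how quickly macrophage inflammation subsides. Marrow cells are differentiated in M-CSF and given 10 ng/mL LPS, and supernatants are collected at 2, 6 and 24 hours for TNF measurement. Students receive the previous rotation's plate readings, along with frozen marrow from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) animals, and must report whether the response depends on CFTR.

Reading overlapping curves as proof that CFTR is dispensable would overlook the human CFTR that this strain's macrophages express from their intestinal transgene.

1. Replace the frozen marrow with transgene-free null and wild-type littermate marrow, so that one group really lacks CFTR.
2. Test the differentiated cells for mouse and human CFTR, both RNA and protein, because mouse-specific checks miss the transgene.
3. Label the earlier knockout readings "probably expressing human CFTR", since rescue is plausible but unconfirmed.
4. Repeat the time course before reporting, because only verified deficient cells can test dependence.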